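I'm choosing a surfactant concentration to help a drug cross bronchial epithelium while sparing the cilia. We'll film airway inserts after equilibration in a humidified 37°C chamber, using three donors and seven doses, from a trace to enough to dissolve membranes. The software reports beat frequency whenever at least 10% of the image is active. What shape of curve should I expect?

Most people would worry about cooling slowing the cilia, but your chamber takes care of that. My concern is that your measurement and its quality check come from one signal, so whatever corrupts the first can also satisfy the second. Cell biologists risk this when timing the export of several proteins released from the same kind of tether. If starvation slows release, as it possibly does, all will suggest slow transport.

Your common signal is pixel fluctuation, which supplies both frequency and active area. Expect activity to fall with dose, but it may rebound where the tissue is largely dead, possibly because debris or detached cells move. You could then select a lethal concentration as a gentle one.

Active area cannot validate frequency by itself, so establish survival on the filmed inserts. Collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure resistance and run resazurin. Provisionally call an insert destroyed when viability is below 50% of vehicle and high LDH or barrier collapse agrees, checking that cutoff against pilot histology. Leave those inserts out of both fits and report them as cytotoxic.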